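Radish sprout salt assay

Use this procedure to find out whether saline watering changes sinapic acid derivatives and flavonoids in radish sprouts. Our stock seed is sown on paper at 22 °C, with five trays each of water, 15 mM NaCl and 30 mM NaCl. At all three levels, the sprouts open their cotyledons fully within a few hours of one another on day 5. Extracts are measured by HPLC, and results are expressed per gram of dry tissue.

1. Look over the trays on day 5. Harvests need dividing when sprouts reach the target stage many days apart, because early and late cohorts can differ in phenolics and in their response to salt. This stock develops together at every dose, so it forms a single cohort.
2. Harvest each tray into one bag, taking the same organs throughout. The sprouts match in age and exposure, so combining them simply averages ordinary variation between plants.
3. Count, weigh and freeze the sprouts promptly, because phenolics can oxidize in damaged tissue.
4. Freeze-dry and mill each sample, then extract about 0.1 g. Thorough milling makes that portion representative of the tray.
5. Inject the extracts in random order, so that instrument drift is not mistaken for a salt effect.
6. Compare doses for each compound by one-way analysis of variance, with five replicates per dose. The tray is the replicate because it received the treatment, and with one harvest per tray the model needs no term for harvest time.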